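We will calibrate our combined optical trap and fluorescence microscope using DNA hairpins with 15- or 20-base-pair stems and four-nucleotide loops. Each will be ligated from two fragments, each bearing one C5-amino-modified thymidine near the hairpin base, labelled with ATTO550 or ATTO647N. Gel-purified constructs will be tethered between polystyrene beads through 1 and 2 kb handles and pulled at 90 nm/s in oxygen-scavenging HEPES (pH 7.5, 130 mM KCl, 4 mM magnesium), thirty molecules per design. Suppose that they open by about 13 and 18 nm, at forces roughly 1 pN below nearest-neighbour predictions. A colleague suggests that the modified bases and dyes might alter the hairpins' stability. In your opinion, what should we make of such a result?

Let's start with the distances. Opening releases 34 or 44 nucleotides, each spanning roughly 0.45 nm at a typical 14 pN. Subtracting the folded stem's 2 nm width, we get about 13 and 18 nm. If the labels held two or three base pairs open, we would be 2 to 3 nm short.

Now we can price the force deficit. One piconewton over 13 to 18 nm is about 3 to 4 kT. Could the labels cost that much? C5 linkers point into the major groove and leave pairing intact, so near the stem's end we would expect roughly 1 kT, or 0.3 pN, and dye stacking could even stabilize it.

Beside that, we have a typical trap calibration uncertainty of 5 to 10%, or 0.7 to 1.4 pN. The prediction's salt correction and single-strand elasticity can contribute another 0.5 to 1 pN. Neither error averages away over thirty molecules.

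Are we pulling too fast? With an effective stiffness of roughly 0.1 pN/nm, we load at about 9 pN/s. Short hairpins generally stay fairly near equilibrium at that rate, and any lag would raise the opening force, so it cannot explain our deficit.

We should read this as fully formed hairpins behaving as expected, with forces matching predictions within ordinary uncertainty. A small label effect is possible, but the offset is no evidence for one, and the constructs are suitable for calibration. We would need an unlabelled comparison only if accuracy to a few tenths of a piconewton mattered.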